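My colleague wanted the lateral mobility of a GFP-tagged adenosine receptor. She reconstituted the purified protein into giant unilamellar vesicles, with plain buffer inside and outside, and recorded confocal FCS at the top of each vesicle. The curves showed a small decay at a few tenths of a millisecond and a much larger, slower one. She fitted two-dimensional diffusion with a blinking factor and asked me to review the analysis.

Adding an intracellular diffusion component here would invent a population and could bias the mobility. That component is needed in cells, where the tall focus catches tagged receptor moving on internal membranes and its decay can pass for blinking. Her vesicles have one bilayer and contain only buffer, so no such pool exists.

Her usual model is appropriate: G(τ) = (1/N)[1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞, where T and τT describe blinking. She should inspect the weighted residuals as always, then report D = w₀²/(4τD) using the calibrated lateral focal radius w₀.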